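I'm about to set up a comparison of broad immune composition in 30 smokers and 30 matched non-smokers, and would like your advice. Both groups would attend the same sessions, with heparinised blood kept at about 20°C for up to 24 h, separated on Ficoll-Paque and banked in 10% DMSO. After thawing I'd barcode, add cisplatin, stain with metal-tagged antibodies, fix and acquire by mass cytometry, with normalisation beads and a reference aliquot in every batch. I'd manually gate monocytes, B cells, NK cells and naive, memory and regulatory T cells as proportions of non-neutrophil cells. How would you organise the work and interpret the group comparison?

Let's start with what Ficoll assumes: fresh blood, in which granulocytes are dense enough to sink. After a day, some stay at the interface, possibly more in smokers. Our denominator already excludes neutrophils, so we just need CD66b or CD15 to keep them out of the CD16-positive NK and monocyte gates.

Next, could the wait kill subsets or strip their markers? We can expect some monocyte loss and changes in labile markers such as CD62L and CD16. But the main lineage markers hold up well for a day at 20°C, and both groups share sessions. To manufacture a difference, smokers' cells would have to deteriorate substantially differently, which is unlikely for these broad populations.

So we can go ahead. We record time to processing, handle matched pairs together and put them in the same barcode pool, using live-cell barcodes because cisplatin comes afterwards. We gate naive and memory T cells with CD45RA and CCR7, and regulatory cells as CD4-positive, CD25-high and CD127-low. We then compare pairs, allowing for delay and batch, and read differences as real smoking-associated shifts in mononuclear composition, expressed as proportions rather than absolute blood counts.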